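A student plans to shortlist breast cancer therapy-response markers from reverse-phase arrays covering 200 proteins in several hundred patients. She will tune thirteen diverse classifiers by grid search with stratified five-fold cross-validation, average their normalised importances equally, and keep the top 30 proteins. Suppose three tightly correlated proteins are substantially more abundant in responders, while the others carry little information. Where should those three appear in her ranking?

The three proteins should appear at or very near the top of her ranking, probably in the first three places and comfortably within the top 30. Their order among themselves will mean little.

With several hundred patients, a substantial abundance difference is easy to detect, and linear, tree-based and other classifiers should all draw on it. Tight correlation changes how they share the credit. A lasso may keep one protein and drop the others, whereas ridge regression and random forests tend to spread importance across all three. Averaging over diverse models softens these differences.

Equal weighting does give a poor or unstable classifier the same vote as a good one. To displace the three proteins, however, the weak models would have to concentrate heavily on the same uninformative proteins. They are more likely to scatter their importance, and each supplies only a thirteenth of the total. As a rough illustration, if importances sum to one and the trio receives just 30% overall, each averages 0.10, compared with about 0.004 for each of the other 197. Pushing one out of the shortlist would require 30 proteins to outrank it, so the averaging scheme will not change the outcome here.

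She should read the three as one strong, shared response signal. The remaining 27 or so places will be filled largely by chance associations, simply because she chose to keep 30.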